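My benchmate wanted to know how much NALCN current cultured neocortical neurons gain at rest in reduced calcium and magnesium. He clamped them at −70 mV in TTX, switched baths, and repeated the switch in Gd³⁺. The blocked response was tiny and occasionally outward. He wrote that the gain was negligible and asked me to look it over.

That conclusion is premature. Lowering divalents may also recruit an opposing, voltage-dependent current that Gd³⁺ blocks, and extra cells cannot undo the cancellation. This rests on one preparation, so he should repeat his subtraction from −100 to −50 mV and look for reversal far below 0 mV.

If current divided by voltage flattens near −100 mV, where interference seems least, he should multiply that step's current by 0.7, the driving-force ratio. Even this rough figure sets no maximum. It treats NALCN as ohmic, yet channels expressed in cell lines can conduct less when hyperpolarized.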